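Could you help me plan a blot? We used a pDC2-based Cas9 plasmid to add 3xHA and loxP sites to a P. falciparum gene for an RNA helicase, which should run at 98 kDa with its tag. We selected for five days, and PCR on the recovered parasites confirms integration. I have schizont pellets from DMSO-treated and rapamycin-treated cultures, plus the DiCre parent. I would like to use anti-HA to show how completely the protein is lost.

Look at your plasmid map first, because pDC2 vectors often put 3xHA on Cas9 too. Cas9 can outlast a short selection, giving a band near 168 kDa and sometimes another near 95 kDa. Your parent has neither, so the lower one would pass for leftover helicase.

If Cas9 is HA-tagged, the essential addition is schizont lysate from a line expressing the same Cas9 and no other HA protein. It only counts as a control if its 168 kDa band is visible.

Confirm excision by PCR, run all four samples far enough to separate 98 from 95 kDa, and image the entire membrane. Your helicase is the band that both controls lack and that disappears with rapamycin. Leave out of your quantification any band that is shared with the Cas9 control and unaffected by treatment. If the two merge, switch to a helicase antibody or a verified Cas9-free clone.

The smaller band is only presumed to be a breakdown product, and the frequency of persistence is unknown, so check your line with anti-Cas9 and plasmid PCR.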